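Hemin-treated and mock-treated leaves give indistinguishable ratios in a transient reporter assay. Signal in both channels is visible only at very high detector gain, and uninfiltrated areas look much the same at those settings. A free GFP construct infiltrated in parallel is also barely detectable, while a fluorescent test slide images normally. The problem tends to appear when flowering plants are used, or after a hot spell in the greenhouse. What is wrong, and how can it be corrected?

The transient expression is failing, most likely because the plants are too old or heat stressed. Free GFP is also faint, so the problem is not specific to the reporter, and the test slide argues against a microscope fault. At that gain you are mostly taking ratios of autofluorescence, so these results say nothing yet about hemin.

Assuming this is agroinfiltration of Nicotiana benthamiana, I would make these changes, in order of priority.

- Start with fresh plants, about four to five weeks old and not yet flowering. Use the youngest well-expanded leaves, since older ones express poorly.
- Keep them at 21 to 24 °C before and after infiltration, ideally in a growth chamber. T-DNA transfer falls sharply as temperatures approach 28 to 30 °C.
- Use freshly streaked Agrobacterium, grown with selection at 28 °C. Resuspend to an OD600 of about 0.4 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave for two to three hours before infiltrating.
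- Include a p19 strain at an OD600 of 0.1 to 0.2 to suppress silencing, and image after two to three days.

The quickest check is to infiltrate one free GFP suspension into both young chamber plants and your greenhouse plants. If only the young ones are bright, the plants or their conditions were responsible. If both are dim, remake the acetosyringone and buffer and borrow a strain that is currently working. If GFP recovers but the reporter doesn't, verify that construct and check its protein on a blot.

Resume hemin treatments once both reporter channels are well above uninfiltrated tissue at moderate gain, with fivefold being a reasonable working target. Put mock and hemin on opposite halves of the same leaf, and subtract background before calculating ratios. Hemin may enter leaf cells poorly in some setups, so if a bright reporter stays flat, check whether it responds to the heme precursor 5-aminolevulinic acid (1 mM for 24 hours in darkness).

Sowing a small tray every week saves you from having to use flowering plants. If you cannot keep the greenhouse cool, an indoor light shelf is enough, and stable reporter lines are the longer-term fallback.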